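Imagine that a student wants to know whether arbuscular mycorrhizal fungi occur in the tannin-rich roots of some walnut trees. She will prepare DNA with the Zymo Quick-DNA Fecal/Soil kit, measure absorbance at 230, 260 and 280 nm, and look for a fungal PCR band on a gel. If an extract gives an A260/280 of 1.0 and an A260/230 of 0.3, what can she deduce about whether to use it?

Each absorbance sums contributions from DNA and contaminants. Neither ratio contains a term for polymerase inhibition, so neither determines amplification. Indeed, this kit's extracts of mature, colonised Garnica coffee roots amplify at about 1.1 and 0.3. Walnut might differ, but if it matches, rejection would sacrifice good template.

She must therefore measure amplification directly, using neat, 1:10, 1:50 and 1:250 extract. Duplicating each reaction with added target DNA reveals any inhibition. With that DNA alone positive and a template-free tube blank, she should keep the extract if any unspiked reaction gives the expected band.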